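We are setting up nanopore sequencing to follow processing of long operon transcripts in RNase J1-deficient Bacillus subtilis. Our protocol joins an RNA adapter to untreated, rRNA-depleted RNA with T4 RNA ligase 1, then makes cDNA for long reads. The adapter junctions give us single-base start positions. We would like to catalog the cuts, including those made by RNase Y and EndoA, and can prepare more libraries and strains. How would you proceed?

Your ligase selects 5′-monophosphates, whichever instrument reads the product. Calling the first base after a cut +1, RNase Y products should appear at +1. EndoA and the glmS ribozyme leave hydroxyls, which become ligatable in this background after an unidentified activity removes two nucleotides. Their junctions appear at +3, so a catalog of raw junctions would misplace them.

1. Count junctions at each position. Divide each count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Start with a ratio above 7.5 and more than 10 reads per million coding-sequence reads, checking that these thresholds suit your depth.

2. Inspect neighboring peaks before merging them or blaming basecalling. At EndoA sites, guanosine at +6 is associated with a 2-nt shift alone, a pyrimidine with shifts of 2 and 4 nt, and adenosine with additional shifts of 5 nt or more. These preferences may partly reflect fragment stability.

3. Locate the original ends by end-enriched sequencing with cDNA circularization, which ignores phosphorylation. This is the most important addition. Kinase treatment before your usual ligation should also recover +1.

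4. Map upstream fragments' 3′ ends in a strain lacking the four known 3′ exonucleases. Dephosphorylate before ligation to remove 3′ or cyclic phosphates, and keep an untreated aliquot for comparison.

5. Compare coordinates. Abutting, directly ligatable ends support an untrimmed cut. Ends that abut only in the chemistry-independent data, with a nanopore junction 2 nt downstream, suggest a trimmed hydroxyl. The upstream end should stay fixed even where 5′ offsets vary.

6. Delete the suspected nuclease. Both original and shifted ends should disappear after normalization to local RNA abundance. Search around unexplained peaks for the EndoA motif, since exonuclease mutants show EndoA cleavage not seen in wild type.

The shift is reproducible at glmS and many EndoA sites. For other hydroxyl ends, treat it as an inference until step 3 confirms it.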